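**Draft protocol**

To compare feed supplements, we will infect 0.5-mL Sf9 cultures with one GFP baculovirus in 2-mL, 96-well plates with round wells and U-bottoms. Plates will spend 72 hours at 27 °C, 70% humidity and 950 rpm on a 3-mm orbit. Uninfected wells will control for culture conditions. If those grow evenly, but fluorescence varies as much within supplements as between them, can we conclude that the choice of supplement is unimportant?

**Comments**

The controls and the test cultures will end up physically different. Whenever a control contains smaller particles than the sample, it is an easier test of mixing, because sinking speed rises with the square of diameter.

Your uninfected Sf9 stay small, whereas the cells making GFP swell. The controls could therefore look perfect while uneven settling in the infected wells buries a useful supplement's effect in noise. You could not call the supplements equivalent.

In this plate and on this orbit, infected Sf9 need about 1,200 rpm, however well healthy cells grow at 950. Please revise as follows:

1. Set 1,200 rpm from seeding to harvest, and for any virus amplification in these plates.
2. Once cells are visibly swollen, stop a pilot plate and inspect it immediately for sediment.
3. Count the upper liquid before and after resuspension. The count should not rise.
4. Confirm that the seal is dry and that viability and yield resemble those of an infected flask, then compare supplements.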